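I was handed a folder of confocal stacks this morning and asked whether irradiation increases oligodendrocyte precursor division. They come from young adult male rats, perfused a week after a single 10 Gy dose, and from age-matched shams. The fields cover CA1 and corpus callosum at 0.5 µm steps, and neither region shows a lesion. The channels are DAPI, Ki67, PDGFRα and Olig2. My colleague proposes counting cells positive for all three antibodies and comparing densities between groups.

My first question is whether another dividing cell could meet that definition. After this dose in rats of this age, I expect something like eight times the usual number of dividing microglia. That causes trouble when precursors are identified by NG2, because those microglia can label for NG2 and remain branched in intact tissue. An NG2/Ki67 count would need Iba1 alongside it to remove them.

These cells, however, are identified by PDGFRα together with Olig2. That combination already excludes microglia, however many are dividing, and requiring Olig2 also keeps out vessel-associated cells. My colleague's plan is sound, and I have no reason to restain or apply a correction.

I will proceed as follows.

1. I will have the files coded so that I cannot tell which animals were irradiated, and use the same anatomical boundaries and sampling rules throughout.
2. I will find each Ki67+ nucleus, confirm it with DAPI and follow it through the stack so that it is counted once.
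3. I will accept it when Olig2 lies in that same nucleus and PDGFRα outlines the surrounding cell body. A process passing nearby will not be enough.
4. I will divide each animal's count by the volume sampled to get cells per cubic millimeter. CA1 and corpus callosum will stay separate, since gray and white matter have very different baselines.
5. I will divide the irradiated mean by the sham mean for each region and give a confidence interval, treating the rat as the unit of analysis.

I can report the result directly as the density of proliferating oligodendrocyte precursors at one week. It will not tell me whether the population grew or whether any daughters became oligodendrocytes, so I will limit the conclusion to division. The files contain everything I need, and I can start once they are coded.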